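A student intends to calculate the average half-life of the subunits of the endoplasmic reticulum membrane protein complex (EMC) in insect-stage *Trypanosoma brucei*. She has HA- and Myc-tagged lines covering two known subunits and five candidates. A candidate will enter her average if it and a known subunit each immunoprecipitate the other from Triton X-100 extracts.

**Will her average cover the right proteins?**

It risks omitting several. Real trypanosome EMC subunits often co-precipitate in just one direction.

**What should she run first?**

She should run digitonin extracts on native gels, which separate intact complexes, ignoring bands also found in untagged cells. Labs' findings vary, so she should check her known pair's migration and both pull-down directions.

**Which candidates count?**

Where a native band is absent, she should try progressively less detergent before retagging or rejecting anything. She should include every candidate that repeatedly migrates with the complex and specifically co-precipitates either way.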